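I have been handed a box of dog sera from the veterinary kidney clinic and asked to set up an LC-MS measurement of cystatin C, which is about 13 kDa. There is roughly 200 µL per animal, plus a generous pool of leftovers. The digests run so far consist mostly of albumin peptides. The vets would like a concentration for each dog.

My target is small enough that acetonitrile could drop the albumin and leave it dissolved. I would normally dilute in PBS, but extra salt brings small proteins down at lower solvent percentages, erasing the gap I need. So the diluent must be plain water. I also need 60% solvent, since albumin is only beginning to fall out around 50%. Urea might hold it in solution, and acetonitrile supplies some unfolding anyway.

I will combine 50 µL of serum, 50 µL of water and 150 µL of acetonitrile. After ten minutes in a sonic bath at 20 °C and ten at 12,000 × g, I will vacuum-dry the liquid for digestion.

I cannot assume canine cystatin C cooperates, so the pool goes first, at 45–70% in five-point increments. Staining will locate albumin and immunoblotting will locate my target in each pellet and supernatant. I want the lowest percentage that parts them, and failing that I will try more water. Finally, intact protein spiked before versus after precipitation will tell me the recovery.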